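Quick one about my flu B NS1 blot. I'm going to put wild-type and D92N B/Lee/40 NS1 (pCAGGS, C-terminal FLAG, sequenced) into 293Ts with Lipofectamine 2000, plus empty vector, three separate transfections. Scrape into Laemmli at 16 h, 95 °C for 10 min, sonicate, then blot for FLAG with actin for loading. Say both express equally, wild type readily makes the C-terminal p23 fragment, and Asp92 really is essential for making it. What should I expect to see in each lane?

Because FLAG is on the C-terminus, the antibody will see both full-length NS1 and p23, but not any N-terminal piece. Swapping Asp for Asn changes the mass by only about 1 Da, so the full-length proteins should run essentially together. If Asp92 is essential, the mutant will simply stay intact.

One thing I'd consider is the ten minutes at 95 °C, since heating can break the bond after an aspartate, particularly when proline follows it. D92N would block that as well as an Asp-directed protease. It matters if you later want to claim that p23 forms inside cells, for which you'd compare a gently warmed aliquot, but it doesn't alter this prediction: either route needs Asp92, and all your samples are heated alike.

The empty-vector lane should have no specific FLAG bands. The wild-type lane should show full-length NS1-FLAG at roughly 35 kDa, plus a clear p23 band at roughly 23 to 25 kDa with the tag. The D92N lane should show the full-length band with no detectable p23. That band may be a little stronger than in wild type because none is converted to fragment, although the difference will be hard to see if only a small fraction is normally cut. Actin should be even across all lanes at about 42 kDa, and you should get the same pattern in all three transfections.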